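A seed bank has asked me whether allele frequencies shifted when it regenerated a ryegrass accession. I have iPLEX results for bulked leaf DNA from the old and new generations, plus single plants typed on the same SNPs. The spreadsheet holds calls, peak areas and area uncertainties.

Absent alleles often pick up small areas, so raw ratios scatter homozygotes inward. I will subtract each peak's uncertainty from its area, giving x for A and y for B, drop totals below about 3, zero negatives, and take p = atan2(y, x)/(π/2). Homozygotes should tighten while heterozygotes barely move, though evidence is limited, so I will plot both versions. Then I will interpolate each bulk between the single plants' AA, AB and BB means, scored 0, 0.5 and 1, clamping outside. A heterozygote correction alone cannot fix displaced homozygotes.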